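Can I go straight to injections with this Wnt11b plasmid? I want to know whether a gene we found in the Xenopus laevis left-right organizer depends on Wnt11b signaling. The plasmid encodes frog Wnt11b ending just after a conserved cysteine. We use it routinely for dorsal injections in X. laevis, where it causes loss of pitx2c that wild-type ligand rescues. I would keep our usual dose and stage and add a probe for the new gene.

Most people would simply inject the plasmid they already have, and here that is right.

Extra design work becomes necessary when you make a new dominant negative by copying an endpoint onto another species' Wnt. The aligned cut can yield a scarce protein and a weak inhibitor, even with the conserved cysteine in place. Moving the cut can also help one ortholog and harm another. In that case, you would build several nearby truncations and compare their abundance and phenotypes.

Your plasmid, however, already gives a rescuable inhibitory phenotype in this species, at this dose and by this route. No endpoint is being transferred, so there is nothing to screen.

Inject as usual and keep control siblings from each clutch. Fix some embryos at organizer stages for your new probe and nodal1, checking that the tissue is intact. Raise the rest to confirm that the injections worked, recording pitx2c as left, right, bilateral or absent. If absent expression rises as it normally does, go ahead and compare your gene between the groups.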